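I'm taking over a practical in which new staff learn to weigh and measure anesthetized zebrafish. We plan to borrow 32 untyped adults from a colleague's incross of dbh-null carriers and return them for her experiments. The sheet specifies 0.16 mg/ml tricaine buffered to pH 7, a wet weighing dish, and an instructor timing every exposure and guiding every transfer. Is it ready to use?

The natural fear is that beginners will leave fish under too long, but an instructor is timing each one.

What I notice is that a procedure written for ordinary animals is being used on stock bred for something else. The genotype is irrelevant to my purpose, yet it comes along with the animals. If a few have a narrower safety margin, correct technique won't necessarily protect them, and a smooth demonstration on one of their siblings proves little.

About eight of these fish should be dbh homozygotes, and I can't pick them out, because they develop normally. If they died, we would probably blame the trainees, and my colleague would get back a tank depleted of the very fish she raised it for.

The specific fact I need is that adult dbh homozygotes often die after 0.16 mg/ml tricaine but survive 0.08 mg/ml. It is unexplained and rests on one laboratory's routine work, which is still enough for me to change the sheet.

I'll ask for known wild types first, since they can take the usual dose. If we have to use this tank, every fish gets 0.08 mg/ml, including the demonstration fish. I'll make the buffered bath myself, with 4 ml of 4 mg/ml stock in 196 ml of system water, and tell the class to expect a slow induction and add nothing. We'll handle one fish at a time and watch it in fresh water until it swims normally. I'll check them all that evening and the next morning.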